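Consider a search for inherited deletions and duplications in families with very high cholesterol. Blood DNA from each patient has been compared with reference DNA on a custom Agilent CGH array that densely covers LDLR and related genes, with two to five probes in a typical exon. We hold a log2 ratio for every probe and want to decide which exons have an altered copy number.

Each probe compares the patient's copies with two reference copies, so a non-mosaic loss gives log2(1/2) = −1 and a gain gives log2(3/2) ≈ +0.58. ADM-2 scores roughly |mean| × √(probes) / noise. At equal noise, three duplicated probes (0.58 × √3 ≈ 1) lose to 36 drifting by 0.33 (about 2). Stricter thresholds therefore remove the real event first, whereas probe height distinguishes them.

Hence call at threshold 6, down to two probes, require a third of the probes (two if there are three) to reach +0.5 or −0.8, and inspect the plots. Those margins are tentative, so verify them with small known variants.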